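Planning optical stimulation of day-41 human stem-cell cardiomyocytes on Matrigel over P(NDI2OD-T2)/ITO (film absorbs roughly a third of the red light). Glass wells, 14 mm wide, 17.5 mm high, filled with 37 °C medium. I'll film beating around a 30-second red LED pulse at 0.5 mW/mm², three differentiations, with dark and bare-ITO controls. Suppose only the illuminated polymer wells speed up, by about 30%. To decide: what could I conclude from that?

Beat rate responds to temperature as well as membrane currents, so the alternative to weigh is that the film simply acts as a heater. Your bare-ITO control absorbs much less light, so warming could also produce a response confined to illuminated polymer wells.

The size of that effect can be estimated. The film absorbs about 0.17 mW/mm², or 26 mW if the whole well floor is lit, giving roughly 0.8 J over 30 seconds. Spread through about 2.7 mL of medium, that is only 0.07 °C. The cells sit at the heated surface, however, and heat diffuses only about 2 mm in that time, so their local rise would be roughly 0.3 to 0.6 °C, depending on how much the glass takes up. With beat rate rising two- to threefold per 10 °C, that gives roughly 2 to 7% faster beating. A 30% increase needs about 2.5 to 4 °C, so heating falls well short.

Direct effects of red light are covered by the illuminated bare ITO, while the dark wells cover drift and the effect of merely growing on the polymer.

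You could conclude that illuminating the polymer accelerates beating through a predominantly non-thermal effect, consistent with photoelectrical or photoelectrochemical stimulation. The experiment would not distinguish interfacial charging from reaction products such as peroxide, nor demonstrate beat-by-beat pacing. Onset and recovery times, together with a catalase condition, would help resolve the mechanism.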